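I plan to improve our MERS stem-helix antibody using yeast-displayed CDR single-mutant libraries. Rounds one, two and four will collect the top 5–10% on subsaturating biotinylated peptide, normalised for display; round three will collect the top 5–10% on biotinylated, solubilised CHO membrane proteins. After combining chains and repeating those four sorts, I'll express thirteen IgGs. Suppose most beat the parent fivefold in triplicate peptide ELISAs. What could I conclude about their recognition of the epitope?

Sorting enriches whatever you collect, and solubilised CHO membrane proteins are a probe for nonspecific binding, so the brightest cells in round three are the stickiest. Could the peptide rounds undo that? Probably not, because hydrophobic or positively charged variants can pass both selections, and you apply that pressure twice. As written, you're actively selecting for polyreactivity.

That stickiness could itself produce a fivefold ELISA gain, so you couldn't conclude that epitope recognition had improved. I'd switch round three to collect well-displaying cells with the lowest CHO signal. For any IgGs already made, compare them with the parent on scrambled peptide, unrelated proteins and full spike, and measure monovalent affinity.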